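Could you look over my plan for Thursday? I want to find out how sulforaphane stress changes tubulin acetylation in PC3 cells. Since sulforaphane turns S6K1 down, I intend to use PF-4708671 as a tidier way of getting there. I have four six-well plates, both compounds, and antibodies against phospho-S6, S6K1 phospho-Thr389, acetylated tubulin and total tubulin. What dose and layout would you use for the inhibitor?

Put sulforaphane itself on the cells first, with its own vehicle control, because that is the response you want to understand. The inhibitor could give you the wrong sign. In unstressed PC3 cells, PF-4708671 lowers tubulin acetylation and raises Thr389 phosphorylation, whereas sulforaphane in mouse embryonic fibroblasts raises acetylation and lowers Thr389 phosphorylation. Both suppress phospho-S6. That full sulforaphane pattern comes from fibroblasts, so measure it in your cells.

On parallel wells, start the inhibitor at 10 µM for 3 hours and adjust as needed, with a control matched for solvent and time. Probe all the lysates with your four antibodies, and express acetylated tubulin relative to total tubulin. Use the drop in phospho-S6 to confirm inhibition. A stronger Thr389 band does not mean the compound has failed.

If both treatments suppress phospho-S6 but acetylation diverges, the inhibitor does not mimic this stress. Take Thursday's answer from the sulforaphane wells, and report the inhibitor as a separate perturbation.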